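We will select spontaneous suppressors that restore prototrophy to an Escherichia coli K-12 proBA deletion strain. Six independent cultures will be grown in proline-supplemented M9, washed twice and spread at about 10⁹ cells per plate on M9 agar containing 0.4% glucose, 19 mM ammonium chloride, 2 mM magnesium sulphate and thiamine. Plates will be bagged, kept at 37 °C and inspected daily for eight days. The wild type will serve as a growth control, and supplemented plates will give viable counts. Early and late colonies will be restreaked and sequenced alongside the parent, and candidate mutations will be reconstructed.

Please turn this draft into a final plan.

A deletion cannot revert, so this selection depends on another source of glutamate semialdehyde, and arginine biosynthesis offers one. Reduced ArgD activity lets N-acetylglutamate semialdehyde accumulate, ArgE can deacetylate it, and the product cyclizes to the substrate of ProC, which your strain retains. Other transaminases should cover enough of ArgD's work to sustain growth. Because loss of function is a large mutational target, I think 10⁹ cells per plate is very likely to yield colonies.

The medium could have defeated this route if it contained arginine, which represses the pathway and inhibits its first enzyme. Yours has none. Ample ammonium may keep some substitute transaminase activity low, so suppressors could grow slowly, but eight days in bags allows for that without drying the agar.

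Proline carryover should support little more than a faint haze after two washes. Suppressors that excrete proline could feed neighbouring parental cells and produce satellites, but those will fail when restreaked on the selective medium. An early mutation could fill one culture with siblings, which is why your six independent cultures matter: the same gene hit in several of them is persuasive even if colonies within a culture are identical. Late colonies might be either slow growers or mutants that arose on the plate. That ambiguity would trouble a mutation rate estimate, but it does not affect identifying suppressors. Sequencing against the parent will expose contaminants and pre-existing variants, and reconstruction will separate causal changes from passengers.

Run the draft as written. Grow and wash the six cultures, plate them with the wild-type control and viable counts, inspect daily for eight days, and take early and late colonies through restreaking, sequencing and reconstruction.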